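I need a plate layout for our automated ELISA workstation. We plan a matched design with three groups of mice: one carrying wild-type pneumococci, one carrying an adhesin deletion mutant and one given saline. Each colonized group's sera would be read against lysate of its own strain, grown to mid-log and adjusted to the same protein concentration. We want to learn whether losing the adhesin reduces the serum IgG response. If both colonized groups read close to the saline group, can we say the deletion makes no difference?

Coating with protein-matched mid-log lysate is the standard approach, but it understates carriage responses. Sera from colonized mice generally bind it weakly, and they bind biofilm lysate more strongly when the coating strain makes good biofilms. Matching protein fixes only the total, leaving the amount of each antigen uncontrolled. Giving each group its own lysate adds a second problem, since serum and coating would change together.

Set up the run this way.

1. Use wild-type lysates for all three groups. Check the wild type with crystal violet, and add a strong biofilm former such as TIGR4 if staining is sparse. This requirement concerns the coating strain. Mice carrying a mutant that forms poor biofilms can still react strongly with biofilm lysate from a good former.
2. Make a 1:100 dilution of culture in Todd-Hewitt broth with yeast extract. Grow it in a 100 mm polystyrene dish at 37°C in 5% CO₂ for 24 hours.
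3. Rinse the attached cells twice, recover them in 1 mL PBS and spin them down. Separately, pellet broth cells at an optical density of 0.3–0.5.
4. Apply one detergent lysis procedure to both and determine protein concentrations.
5. Have the workstation dispense each lysate into its own columns at 2 µg/mL in PBS. Leave the plates overnight at 4°C.
6. Run every serum at 1:1,000 on every coating, spreading the three groups across plates.
7. Compare the groups within each coating, and report the broth and biofilm comparisons together.

There is limited evidence that broth lysate can mask a difference between groups of colonized mice, so the biofilm wells may separate your groups or may confirm that they respond alike. Program the paired layout now, and judge the deletion once both readouts are in.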